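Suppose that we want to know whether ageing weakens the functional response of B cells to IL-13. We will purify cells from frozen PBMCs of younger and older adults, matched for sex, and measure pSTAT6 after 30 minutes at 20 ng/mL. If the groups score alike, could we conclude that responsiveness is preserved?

The claim concerns a finished response, while the measurement captures an intermediate. Such assays count whatever has started, including what never finishes. Thus cohesin, a ring-shaped protein, appears loaded onto DNA in cold-wash assays even when arrested partway.

Here, poor responders in either group could pass as normal, concealing any age difference. Only similar early signalling would be established.

Donors vary in a truncated IL-13Rα1 that leaves STAT6 phosphorylation working while curbing later gene induction, so the comparison needs a downstream endpoint. Incubate each donor's cells for 24 hours with and without IL-13, and calculate the treated minus untreated percentage of live B cells expressing CD23. Compare the age groups on that difference, with pSTAT6 as a secondary outcome.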